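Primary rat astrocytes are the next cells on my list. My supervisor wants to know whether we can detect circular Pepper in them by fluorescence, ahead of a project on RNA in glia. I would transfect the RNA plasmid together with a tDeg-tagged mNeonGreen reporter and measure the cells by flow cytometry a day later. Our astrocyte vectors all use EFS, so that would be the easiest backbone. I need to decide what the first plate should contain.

I can't take green cells as proof of RNA, because tDeg does not keep unbound protein dark at every expression level. In transiently transfected HEK293T cells, EFS makes the reporter bright without Pepper and leaves only about twofold activation, while UbC is nearly dark and gives roughly tenfold. Whether astrocytes behave that way is unsettled, so I'll assume neither success nor failure for EFS.

That makes the first plate a comparison. I need EFS and UbC versions of the same reporter, each with and without circular Pepper in triplicate, plus untransfected astrocytes to show autofluorescence. At 24 h I'll read the FITC channel and divide each construct's mean with Pepper by its mean without.

A usable reporter will sit near the untransfected cells without Pepper and rise well above them with it. Should both versions glow, I would verify the degron sequence and test degradation with an untagged reporter and MG132.

I'll build both now, keep EFS if it is dark and activates well, and move the project to UbC if only EFS glows.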